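A group attached to a molecule for handling or detection becomes part of its chemistry, and can confer behaviour that the original lacks.

Kinases, which transfer phosphate to proteins, offer an example. One purified with a GST tag can act on an extra substrate and lose that ability when the tag is removed, while its normal activity is unchanged. Altered shape, altered affinity and an accompanying contaminant are all possible explanations. In general, a reproducible signal may belong only to the modified preparation.

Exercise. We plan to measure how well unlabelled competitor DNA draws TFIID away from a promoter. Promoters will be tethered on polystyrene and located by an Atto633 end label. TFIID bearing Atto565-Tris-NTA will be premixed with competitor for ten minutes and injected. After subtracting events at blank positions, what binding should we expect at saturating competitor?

Solution. The tethered DNA has an attachment that its competitor lacks. Like GST, that attachment could support a signal of its own, although by a different route: Atto633 has been reported to attract Atto565-Tris-NTA. Filling TFIID's DNA-binding surface need not prevent this contact, and blank positions cannot reveal it.

Binding may therefore level off above zero, falsely suggesting a competitor-resistant complex. If a fraction p of templates truly binds and a fraction a independently shows artifacts, we observe p + (1 − p)a, which approaches a as p vanishes. The evidence is too thin to predict a.

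To remove that contribution, cleave off the dye as one would the GST. Bleaching leaves material that may still attract the label. Include a unique NdeI site about six bases from the labelled primer's 5′ end. Map, digest, wash and disregard uncut spots before injecting the mixture. Run uncut DNA for comparison; any plateau due to the dye should disappear on the cut templates.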